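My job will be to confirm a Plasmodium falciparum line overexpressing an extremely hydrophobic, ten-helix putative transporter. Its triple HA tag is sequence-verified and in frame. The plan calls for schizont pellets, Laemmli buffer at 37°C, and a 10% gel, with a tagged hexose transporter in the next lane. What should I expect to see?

The obvious worry is a frameshifted tag, but the sequencing disposes of that.

I'm less sure about assuming that a warmed lysate still displays everything the cells contained. Biological structures have their own temperature limits, and a step that is harmless to most can ruin one without visible sign. Certain virophages, small viruses that rely on giant ones, reportedly stop being infectious after ordinary freezing as free particles, by an unknown mechanism. Something done to preserve them defeats its purpose.

My protective step is using 37°C instead of boiling. Even that can be too warm for a very hydrophobic protein, which probably aggregates, while other multipass proteins run as usual. So I expect the hexose transporter to show, but my own lane could be blank whether or not the line works. There's too little evidence to put odds on it, and I could end up rebuilding a good construct.

I'll make the first blot more informative by including a room-temperature aliquot. The washed pellet gets DNase I, so that I can pipette it unheated, followed by an equal volume of room-temperature 2× Laemmli buffer. Before any warming I'll divide it, holding one tube on the bench and one at 37°C for 45 minutes. Untagged parasites get both treatments. Only if both conditions are blank on a long exposure will I turn to immunofluorescence or transcript checks.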